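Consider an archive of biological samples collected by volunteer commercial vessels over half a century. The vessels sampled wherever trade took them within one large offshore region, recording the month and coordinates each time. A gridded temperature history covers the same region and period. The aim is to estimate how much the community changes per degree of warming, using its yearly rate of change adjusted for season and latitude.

Dividing the biological trend by the regional warming rate could give even the wrong sign, because the sampled water may have cooled.

To see why, write temperature as

T = month effect + a × centered latitude + g × longitude + w × year + error.

Suppose that, at a given latitude and month, sampling longitude averages L + v × year. Substituting, and absorbing the constant, gives

T = month effect + a × centered latitude + (w + gv) × year + error.

The latitude term leaves gv untouched. A hypothetical gradient of −0.2°C per degree and drift of 0.1 degree annually contribute −0.02°C per year, enough to erase or reverse typical ocean warming. For the complete grid, v is zero.

The check follows directly. Using one temperature product, fit the second equation to all regional cells and months, then to those sampled, binned and weighted like the biology. Compare the year slopes and their intervals. Their difference estimates the sampling bias, although it does not prove that drift caused it. If a gap persists, restrict biological conclusions to the sampled locations and seek further evidence before crediting regional warming.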